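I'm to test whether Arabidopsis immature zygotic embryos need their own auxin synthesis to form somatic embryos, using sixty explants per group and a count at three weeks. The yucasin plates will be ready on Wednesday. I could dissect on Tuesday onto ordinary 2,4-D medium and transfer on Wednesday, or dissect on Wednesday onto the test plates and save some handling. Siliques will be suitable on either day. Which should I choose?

The second option puts newly isolated tissue under a drug for its whole induction, and then treats failure to develop as evidence. A treatment harsh enough to wreck the cells produces that failure whether or not its target matters. I remember the trouble with silencing fly smell neurons using tetanus toxin light chain: it also damages axons, particularly in young adults, and the damage can pass for a consequence of silence.

For me the thing at risk is the explant itself. Dead ones make nothing, so I could claim that initiation is completely blocked when living tissue would merely yield less. Healthy solvent controls would only make the claim more persuasive.

Flies can't tell me when a plant is vulnerable. That comes from limited, unexplained bench experience: embryos put on yucasin straight after dissection can all die, while a day's preculture allows survival.

Tuesday, then. I'll use B5 with 2% sucrose and 4.5 µM 2,4-D, and on Wednesday move everything, controls included, to 50, 100 or 150 µM yucasin or 0.1% DMSO. I'll log growth and bleaching throughout, and believe a zero only from explants that stayed alive.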